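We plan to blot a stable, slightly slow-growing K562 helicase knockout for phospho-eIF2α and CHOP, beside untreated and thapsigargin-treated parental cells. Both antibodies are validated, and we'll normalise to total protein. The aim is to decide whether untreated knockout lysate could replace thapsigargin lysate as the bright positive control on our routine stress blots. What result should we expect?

Best answer: Uneven loading is the standard worry with slow growers, but your normalisation handles it. More interesting is that you're setting a permanent, mild burden beside a fresh, severe one. Cells tend to settle down under lasting stress, probably through feedback, so knockouts like yours can have ordinary phospho-eIF2α and CHOP levels while still translating extra ATF4. That would matter if you wanted to declare the stress response inactive.

However, you only want to know whether this lysate gives bright bands, and the blot measures that directly. Faint bands disqualify it whether the pathway is off or quietly running.

Expect the knockout to resemble the untreated parent, with the thapsigargin lane well above both. Run the blot as planned, take it at face value, and if it comes out that way, keep making your control with thapsigargin.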